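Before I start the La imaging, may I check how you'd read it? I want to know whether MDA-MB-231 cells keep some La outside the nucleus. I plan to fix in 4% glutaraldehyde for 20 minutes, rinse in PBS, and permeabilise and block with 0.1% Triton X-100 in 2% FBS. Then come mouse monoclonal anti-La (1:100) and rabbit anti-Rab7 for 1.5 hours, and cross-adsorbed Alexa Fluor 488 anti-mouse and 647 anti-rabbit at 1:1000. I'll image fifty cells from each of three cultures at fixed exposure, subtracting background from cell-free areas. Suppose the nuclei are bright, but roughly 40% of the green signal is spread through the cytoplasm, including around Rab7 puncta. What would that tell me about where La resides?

It wouldn't yet tell you that any La is outside the nucleus. The bright nuclei fit La's known location, but that fixation could produce the cytoplasmic 40% by itself.

My first thought is whether the antibody might recognise something else. It could, although a monoclonal giving the expected nuclear pattern is somewhat reassuring. The bigger problem is 4% glutaraldehyde with no quench. It makes cells strongly autofluorescent, especially in the green channel, and leaves reactive aldehydes that can capture antibodies regardless of specificity. A PBS rinse and 2% FBS may reduce the sticking, but won't remove the fluorescence.

Would your subtraction handle it? No, because this background is inside the cells, and you're measuring empty glass. Could it be as much as 40%? Easily, since the cytoplasm covers a large area and even a dim glow adds up. A diffuse glow would also surround Rab7 puncta, so that wouldn't indicate association with endosomes. Imaging more cells would just measure it more precisely.

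I'd switch to 4% formaldehyde for about 15 minutes. If you need glutaraldehyde, use around 0.1% alongside formaldehyde and quench with fresh sodium borohydride. Then image unstained cells, secondary-only cells and La-knockdown cells at the same exposure. La does shuttle, so a cytoplasmic pool is plausible, and I'd believe the portion that exceeds those backgrounds and falls with knockdown.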